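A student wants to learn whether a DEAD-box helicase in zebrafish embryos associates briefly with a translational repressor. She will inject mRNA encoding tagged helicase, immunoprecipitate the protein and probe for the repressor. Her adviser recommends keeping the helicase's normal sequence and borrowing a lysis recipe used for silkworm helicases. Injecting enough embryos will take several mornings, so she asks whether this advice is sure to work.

**1. What does she risk with a conventional magnesium buffer or a trapping mutant?**

She risks losing the partner. Wild-type Vasa and DDX43 bring down less Siwi and Ago3, respectively, in magnesium than in EDTA. The motif II E→Q substitution stabilizes Vasa's complex but worsens Ago3 recovery when ATP is not supplied, even though mutant DDX43 holds RNA tightly with ATP.

**2. Does the recommended approach work?**

Yes, for those two complexes in one silkworm cell line: wild-type bait recovers more partner with 1 mM EDTA and no added magnesium or ATP. For her zebrafish pair, success is not assured. Her repressor could resemble human ALYREF, which needs nucleotide to accompany UAP56. Simply adding ATP everywhere is no solution, because it displaces some helicase partners.

**3. How should she spend her embryos?**

She should express wild-type bait and split one pool among 1 mM EDTA, 5 mM magnesium acetate, and magnesium with ATP or AMP-PNP, each with an IgG control. She should calculate (repressor signal − IgG background) ÷ recovered helicase, then adopt the buffer with the largest value.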